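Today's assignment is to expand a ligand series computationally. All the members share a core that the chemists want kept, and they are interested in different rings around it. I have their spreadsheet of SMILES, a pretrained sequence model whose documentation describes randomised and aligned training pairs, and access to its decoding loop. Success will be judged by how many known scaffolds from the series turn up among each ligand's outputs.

I should write every ligand with its core first before generating anything. Aligned partners often have the same opening, so this decoder probably treats the front of a string as something to copy. Pasting in the spreadsheet could preserve the very rings I need changed. Random starting atoms are tempting for diversity, but many would land in those rings too.

I'll match the core, shuffle with RenumberAtoms, export with canonical=False and read _smilesAtomOutputOrder to find a version that gets through the core at the outset. Checking only the first atom won't do, since the path may immediately turn into a side chain. One qualifying string per ligand is enough to begin with.

Having the decoding loop lets me insert the core tokens as a fixed beginning, which should add a little more. I must check that they don't lock in a substituent or block a growth position. Then I'll draw several thousand samples each at temperature 1.2.

This approach has had little testing, so I'll pilot it against canonical and randomly rooted strings, watching both core retention and scaffold recall.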